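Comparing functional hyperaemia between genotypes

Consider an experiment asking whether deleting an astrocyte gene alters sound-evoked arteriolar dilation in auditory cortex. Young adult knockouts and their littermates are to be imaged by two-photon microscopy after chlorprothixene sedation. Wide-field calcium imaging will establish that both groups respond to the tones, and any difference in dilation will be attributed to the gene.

Image both genotypes awake. Chlorprothixene (50 μL of 0.33 mg/mL intraperitoneally, 30 minutes beforehand) severely diminishes dilation yet leaves wide-field calcium looking normal, so blunted controls could conceal a knockout deficit. The usual size of the loss is uncertain, because the evidence consists of example recordings. Where awake imaging is impossible, use about 1% isoflurane, expecting larger, later dilation that does not represent normal coupling. Findings vary among laboratories, so compare all three conditions in the same control arterioles on separate days, and adopt a drug only if dilation survives it.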